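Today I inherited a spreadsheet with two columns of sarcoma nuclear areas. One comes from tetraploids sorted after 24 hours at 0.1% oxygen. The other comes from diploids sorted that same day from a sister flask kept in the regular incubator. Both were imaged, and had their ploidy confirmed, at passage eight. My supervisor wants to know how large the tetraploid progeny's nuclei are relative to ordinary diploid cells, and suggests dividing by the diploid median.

I would hesitate if these diploids had been through severe hypoxia, because their nuclei could then have enlarged during passaging and masked the difference. But their flask stayed in the regular incubator, and they were measured at the matching passage. They are the right reference, so I'll proceed as suggested. I'll calculate log2(area / diploid median) for both columns, plot them with shared bins, and report the median ratio along with the proportion of tetraploid nuclei exceeding the diploid 95th percentile.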